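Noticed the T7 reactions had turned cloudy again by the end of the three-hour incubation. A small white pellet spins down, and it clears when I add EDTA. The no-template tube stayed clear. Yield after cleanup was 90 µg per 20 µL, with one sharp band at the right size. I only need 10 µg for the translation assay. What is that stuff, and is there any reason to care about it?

It's almost certainly magnesium pyrophosphate, and with your results there is no reason to care about it. Each nucleotide added to the RNA releases one pyrophosphate, which precipitates with magnesium as it accumulates. EDTA dissolves the pellet by chelating the magnesium, and the no-template tube stays clear because nothing is being transcribed.

The cloudiness is a sign of a productive reaction. You have nine times the RNA you need, in one sharp band, so keep the protocol as it is.

For routine handling:

- After any DNase step, add EDTA to slightly exceed the magnesium, usually 30 to 50 mM final, and go straight to cleanup. Dissolving the solid is better than discarding it, since it can trap some RNA.
- Use your usual cleanup to remove the EDTA, because translation is sensitive to free magnesium.
- Freeze the RNA at −80 °C in 10 µg aliquots, and one reaction should cover about nine assays.

If you ever need more yield or a clear reaction, inorganic pyrophosphatase at about 0.02 to 0.1 U per 20 µL usually prevents the precipitate, but you don't need to buy it for this.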